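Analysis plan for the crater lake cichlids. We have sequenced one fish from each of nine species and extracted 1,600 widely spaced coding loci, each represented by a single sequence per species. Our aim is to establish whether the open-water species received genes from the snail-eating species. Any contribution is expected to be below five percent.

Such alignments come from collapsing each diploid fish into one consensus. With these data, limited evidence shows that decisive bpp support for weak introgression can depend on which species and other events are included. We will therefore start with all nine species, using random halves of the loci, and then add triplets and five-species subsets. The five- and nine-species sets will be fitted with and without major gene flow elsewhere. We will claim introgression only if support survives every version. Any disagreement will be reported as unresolved, without favouring the largest run.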